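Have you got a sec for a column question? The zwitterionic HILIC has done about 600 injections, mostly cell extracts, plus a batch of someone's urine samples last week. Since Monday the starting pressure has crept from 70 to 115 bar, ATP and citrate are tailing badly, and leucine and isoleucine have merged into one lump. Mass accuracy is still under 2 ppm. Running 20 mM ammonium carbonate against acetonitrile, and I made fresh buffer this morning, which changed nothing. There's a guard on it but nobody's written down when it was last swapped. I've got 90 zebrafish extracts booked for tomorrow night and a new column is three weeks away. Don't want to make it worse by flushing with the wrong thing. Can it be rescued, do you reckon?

Probably, yes. I'd suspect a guard fouled by the urine.

1. Remove the guard and check the pressure. If it normalises, fit a new one and test standards. If it stays high without the column too, check the inline filter and tubing.
2. If peaks remain poor, wash to waste at half flow with 20 column volumes of water, 30 of 0.5 M ammonium acetate, then 20 of water. Keep strong salt away from high acetonitrile, and check the manual before backflushing.
3. Re-equilibrate for an hour, inject five pooled extracts, then check ATP, citrate and leucine/isoleucine.

If only ATP and citrate still tail, try 5 µM medronic acid in the buffer. If the isomers stay merged, borrow a column or rebook, keeping the extracts at -80°C.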